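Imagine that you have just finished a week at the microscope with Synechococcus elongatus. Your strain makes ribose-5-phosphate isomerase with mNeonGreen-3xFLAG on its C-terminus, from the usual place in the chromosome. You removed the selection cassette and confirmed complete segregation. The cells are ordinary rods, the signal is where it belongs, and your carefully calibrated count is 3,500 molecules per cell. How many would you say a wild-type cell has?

I would say about 7,000. You may want to answer 3,500, give or take, reasoning that a tag could push the level either way. But those directions are not equally likely. With this tag in this cyanobacterium, you should bet on losing about half. Perhaps the fusion is degraded faster, although that is unproven.

Surely the cell protects a Calvin cycle enzyme? You cannot count on it. And what if your whole strain collection correlates nicely with published abundances? Well, halve every point on that plot, and the correlation is exactly as good.

So write this down: the native count is the fusion count divided by the fraction remaining after tagging. Use one half when you have nothing better.

I should warn you that this rule has a narrow basis, and your protein might lose nothing. When the number matters, grow both strains together, about four cultures apiece, and measure their shared native peptides by mass spectrometry, scaled to the whole proteome. That gives you your own fraction. If you change the species, the tag or the terminus, measure it again.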